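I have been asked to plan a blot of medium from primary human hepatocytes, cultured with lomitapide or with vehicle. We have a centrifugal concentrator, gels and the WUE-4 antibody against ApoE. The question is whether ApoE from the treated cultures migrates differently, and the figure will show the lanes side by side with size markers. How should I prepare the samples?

The readout here is band position. That matters, because WUE-4 and a drug treatment would normally make me reach for neuraminidase.

I do that when intensity has to stand for amount. Sialic acid lowers the WUE-4 signal of ApoE from Huh-7.5 cells, even on a denaturing blot. Since treatment can change sialylation, a vehicle lane need not cancel the bias. For a secretion measurement, I would digest every sample and run mock digests beside them.

Nobody is asking how much ApoE there is, though. In primary hepatocyte medium, the slow, sialylated bands appear with lomitapide and are not seen without treatment. Neuraminidase would collapse them into the faster band and erase the very difference I am meant to show. WUE-4 still detects sialylated ApoE, so it will serve for seeing where the bands run.

My steps will be the usual ones.

1. I will collect treated and vehicle media over the same interval, clear them of debris and concentrate them identically.
2. I will denature them in reducing SDS sample buffer, with no enzyme treatment.
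3. I will load each treated sample next to its vehicle control, with markers on the same gel, so that small differences in migration are easy to see.
4. I will run the gel far enough to separate closely spaced bands around 34 kDa.
5. I will transfer, block, probe with WUE-4 and a secondary antibody, and choose an exposure at which neighboring bands stay distinct.
6. I will record whether the treated lanes contain bands above the vehicle ApoE band, and whether that pattern repeats across cultures.

The legend will describe migration and make no claim about the amount secreted. An ordinary, undigested blot answers this question, so that is what I will run.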